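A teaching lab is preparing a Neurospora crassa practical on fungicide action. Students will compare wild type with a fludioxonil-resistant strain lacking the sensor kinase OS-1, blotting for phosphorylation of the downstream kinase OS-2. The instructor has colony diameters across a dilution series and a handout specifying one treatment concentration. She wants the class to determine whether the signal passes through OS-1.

**Can the answer key assume that the resistant strain will show no increase?**

It cannot. Resistance describes growth, whereas the blot captures acute signaling. At doses far beyond those that stop growth, fludioxonil may activate the pathway without its usual sensor. Students could then wrongly dismiss OS-1.

**How should she choose the treatments?**

She should use the colony diameters to estimate the concentration inhibiting wild-type growth by 90%, the IC90. Dividing the handout's concentration by this value shows how large an excess it represents. Both strains should then receive solvent alone and roughly 1, 10 and 100 times the IC90. She needs to rehearse with the class's medium, culture age and timing, since plate sensitivity is only a guide and bypass thresholds need not transfer between fungi.

**Which pattern would support dependence on OS-1?**

At the lowest doses that clearly activate wild type, the mutant should stay at its own solvent baseline, while still responding to another stimulus, such as osmotic shock. Induction at the highest dose would limit the range of dependence without overturning it.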